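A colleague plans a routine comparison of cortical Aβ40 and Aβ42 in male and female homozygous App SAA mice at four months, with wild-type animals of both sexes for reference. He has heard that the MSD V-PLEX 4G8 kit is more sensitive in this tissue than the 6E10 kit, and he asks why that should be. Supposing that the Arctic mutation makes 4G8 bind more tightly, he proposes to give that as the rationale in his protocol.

**Review**

He has heard correctly. In brain from these homozygotes at four months, the 4G8 kit is the more sensitive, even though Arctic alters its epitope and spares that of 6E10. The reason has not been established, and neither has the size of the gap. A kit's sensitivity reflects all its reagents and their behavior in the extract, so the ranking cannot show that the mutation tightens binding. That rationale should be deleted.

Indeed, 4G8 could bind knock-in Aβ more weakly and still be part of the better kit. He should expect lower Aβ40 readings in homozygotes than in wild-type mice. Weaker binding is one candidate explanation, and a true reduction caused by the Austrian mutation is another, but neither is proven.

Before comparing amounts across genotypes, he should measure recovery of equal additions of synthetic Arctic or mouse Aβ40 and Aβ42 from pooled extract, turning first to matching calibrators if they disagree. The work should go ahead on the 4G8 kit, justified by its sensitivity in this tissue, with Aβ42/Aβ40 reported alongside concentrations.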